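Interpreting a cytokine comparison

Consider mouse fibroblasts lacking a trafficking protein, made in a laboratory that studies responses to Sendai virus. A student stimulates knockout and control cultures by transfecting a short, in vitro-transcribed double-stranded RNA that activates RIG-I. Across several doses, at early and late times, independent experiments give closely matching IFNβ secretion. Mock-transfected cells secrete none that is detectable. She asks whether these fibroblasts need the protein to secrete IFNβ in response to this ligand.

Check first what stimulated the cells. Equal interferon can mislead when it comes solely from wild-type Sendai infection, which can conceal a partial contribution to RIG-I signalling, possibly through the viral antagonists C and V. Such a result calls for antagonist-deficient strains and unrelated stimuli. These cultures, however, received transfected RNA, with no virus or viral proteins, so that concern does not apply. The student should compare the genotypes as usual, giving the knockout-to-control ratios with confidence intervals, and conclude that these fibroblasts do not need the protein for IFNβ secretion in response to this ligand.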